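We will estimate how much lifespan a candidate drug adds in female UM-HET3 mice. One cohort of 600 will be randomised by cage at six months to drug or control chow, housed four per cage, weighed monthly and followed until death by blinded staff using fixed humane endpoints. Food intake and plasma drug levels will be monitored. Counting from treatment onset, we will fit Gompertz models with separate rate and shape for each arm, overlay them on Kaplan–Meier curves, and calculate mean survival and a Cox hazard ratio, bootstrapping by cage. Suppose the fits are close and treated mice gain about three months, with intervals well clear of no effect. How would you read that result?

I first want to know whether three extra months could appear if the drug did nothing for survival. A badly fitting Gompertz curve could distort the mean, particularly if it extrapolated beyond the observations. Here the mice are followed until death and the fits track the Kaplan–Meier curves, so the gain is anchored in observed lifetimes. Counting from treatment onset also avoids crediting the model with six months during which no enrolled mouse could have died.

The Gompertz parameters tend to trade off against each other, so I would hesitate to infer slower ageing from either one. Mean survival is much more stable than that split, and it is the quantity being sought. Different shapes could also make the hazard ratio vary with age, leaving the Cox estimate as a rough summary, but the difference in means does not require proportional hazards.

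Recorded death partly reflects decisions to euthanise. Blinded staff and fixed endpoints make unequal judgement unlikely, and monthly weights would expose a large weight difference that might interact with those endpoints. Shared cage conditions could exaggerate precision, but both randomisation and bootstrapping use the cage, with about 75 cages per arm if allocation is equal.

Unpalatable chow is the most plausible alternative explanation, since eating less can extend mouse life. Intake and weight records should reveal substantial restriction, while plasma levels establish exposure. Nothing stated suggests restriction occurred, and it would bear on how the treatment works while leaving the survival difference intact.

I would accept the result as it stands and keep the analysis as planned. Starting this drug at six months probably adds about three months to mean lifespan in female UM-HET3 mice under these conditions. I am fairly confident that the risk of an artefact is small.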